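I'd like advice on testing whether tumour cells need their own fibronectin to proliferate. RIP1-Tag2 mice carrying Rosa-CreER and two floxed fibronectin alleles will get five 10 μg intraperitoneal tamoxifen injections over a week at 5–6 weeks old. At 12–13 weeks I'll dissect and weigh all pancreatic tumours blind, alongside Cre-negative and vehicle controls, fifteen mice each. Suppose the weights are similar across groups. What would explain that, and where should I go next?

Suppose the study concludes that tumour cells do not need their own fibronectin, and that conclusion is wrong. The Cre-negative and vehicle groups would still look normal, because they control for tamoxifen and Cre effects. Neither shows that the gene was deleted, and an undeleted experimental group would match them perfectly.

That points back to the dose. Five injections of 10 μg total 50 μg, whereas systemic CreER induction in mice usually takes roughly 1–2 mg per injection for about five days. The planned dose is around a hundredfold lower, in the range used for sparse labelling. Deletion must hit both alleles in most tumour-founding cells to change total weight appreciably. Here most cells will probably remain intact, and they have six or seven weeks to outgrow any disadvantaged deleted cells. This is a likely failure.

A second possibility is that fibronectin from plasma or stroma substitutes for the tumour cells' own. That would matter after successful deletion, although efficient Rosa-CreER induction would also reduce liver and stromal production. It need not be invoked while recombination itself is so doubtful.

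Similar weights would therefore most likely reflect inadequate deletion and would say little about a requirement for fibronectin. The next step is to check whether 10 μg is a unit error, then pilot a conventional regimen, roughly 75–100 mg/kg daily for five days. Recombination should be quantified in islets shortly afterwards and in endpoint tumours, with tumour-cell fibronectin RNA and plasma fibronectin measured too. Protein staining alone cannot identify the source. Once deletion is confirmed, EdU or Ki-67 will test proliferation more directly than weight. Because Rosa-CreER acts throughout the body, assigning any effect to the tumour cells' own fibronectin would then require a beta-cell-restricted driver.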